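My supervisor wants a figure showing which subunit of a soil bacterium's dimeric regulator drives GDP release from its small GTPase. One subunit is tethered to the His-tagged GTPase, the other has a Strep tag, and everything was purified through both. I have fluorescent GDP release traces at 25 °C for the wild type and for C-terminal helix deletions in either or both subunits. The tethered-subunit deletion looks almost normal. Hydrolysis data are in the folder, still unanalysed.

Before I label that helix unnecessary, I have to know what was in the well. It sits outside the dimer interface, but its grip on the GTPase could hold all three proteins together. If the Strep subunit falls away, it will make wild-type homodimers, and those might produce the release I'm seeing.

I'll look first for surplus Strep subunit in late Strep fractions, where two-tag homodimers should emerge. Then I'll gel-filter early, balanced fractions in the cold and repeat the assay straight away, including GTPase alone and an untethered mixture.

The figure really hangs on size exclusion with multiangle light scattering of each construct at 25 °C in assay buffer. Anything with free dimer or a roughly double-mass species gets captioned as a mixture.

I'll compute (mutant − double)/(wild type − double) for both release and hydrolysis rates, since disagreement would be another warning. If the opposite single deletion holds its proper mass and stays active, the tethered helix is sufficient. I'll describe rescue in trans as conjecture, and check whether titrated wild-type dimer revives the double deletion.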